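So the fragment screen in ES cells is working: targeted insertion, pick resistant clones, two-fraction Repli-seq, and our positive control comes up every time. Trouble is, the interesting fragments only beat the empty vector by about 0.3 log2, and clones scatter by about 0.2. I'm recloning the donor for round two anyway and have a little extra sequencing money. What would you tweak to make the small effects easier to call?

I'd make the selection cassette removable, since you're recloning anyway. A cassette driven by mouse PGK or CAG can advance timing by itself, which may use up part of your range and add scatter if expression varies between clones. Flank it with FRT or loxP sites, excise with transient Flp or Cre, and confirm loss by PCR. First compare your empty vector with the untargeted locus. If it is already earlier, excision is worth the extra two or three weeks. If it is equally late, you can skip excision for screening.

If it is earlier and these are mouse cells, switching to human PGK may spare you that step, as it rarely shifts timing when driving a short transcript. Check which PGK you have by sequence, keep the marker terminated and pointing away from long genes, and retest the empty vector.

The other big gain is using the untargeted homolog as an internal control, because it shares the sort, pulldown and library prep. In hybrid cells, always target the same allele and score targeted minus untargeted. In an inbred line, add a short tag to the donor so ddPCR can distinguish the alleles in each fraction, and use heterozygous clones.

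Spend the money on more independent clones. If 0.2 is your standard deviation, about eight per construct gives 80% power for a 0.3 shift at a two-sided 0.05, before correcting for multiple fragments. Cutting the scatter to 0.1 brings that down to three or four. Around five million reads per fraction is usually enough, although allele-resolved profiles need more, so ddPCR or regional capture is better value there.

Before scaling up, run two or three existing clones twice from separate BrdU labelings. If repeats scatter as much as clones do, work on the gates and pulldown. If they agree, check the clones for extra copies, backbone integration and aneuploidy. Put empty vector clones in every sort, include batch in the analysis, and score one predefined window of about 100 to 200 kb around the insertion.

If the best fragments remain borderline, try two or three tandem copies against a length-matched neutral insert. That may amplify a weak activity, which you can then confirm at single copy.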